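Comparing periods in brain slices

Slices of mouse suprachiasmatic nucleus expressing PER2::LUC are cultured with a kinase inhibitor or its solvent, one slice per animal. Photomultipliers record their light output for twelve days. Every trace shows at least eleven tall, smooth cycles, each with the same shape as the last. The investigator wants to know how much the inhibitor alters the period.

Detrend each trace, fit a damped cosine, and compare the fitted periods between groups, treating each animal as one replicate. Report the mean difference with its confidence interval.

More caution is needed when a recording holds only a few shallow cycles of changing shape. Peaks, troughs, crossings, and fits can then disagree even about the direction of an effect, and must be compared separately. These slices repeat one strong waveform eleven times, so all its landmarks advance together. The ordinary fit is sufficient here.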